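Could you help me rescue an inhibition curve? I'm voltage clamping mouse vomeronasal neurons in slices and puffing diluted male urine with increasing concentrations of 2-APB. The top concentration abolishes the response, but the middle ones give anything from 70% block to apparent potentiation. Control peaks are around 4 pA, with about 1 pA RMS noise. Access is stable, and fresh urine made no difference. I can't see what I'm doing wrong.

You're probably doing nothing wrong at the rig. A 4 pA response is normal for diluted urine, but it's too small to grade against 1 pA RMS noise. Half block leaves 2 pA, while a peak search can find 2 to 3 pA in noise alone. Divide by an equally uncertain control and you can get anything from strong block to potentiation, with only complete block looking consistent.

For a new curve, I'd change the stimulus, provided any neuron type will do. Puff 10 nM 17β-estradiol 3,17-disulfate (E1050) for 5 s onto apical neurons at −70 mV. It can evoke around 500 pA, making even 20% block easy to see. That size isn't well established, so confirm it and its stability with your mice and internal. Budget for screening, as responders are one in ten at best and can be far rarer. Normalise each cell to its own control, confirm washout and report an apparent IC50.

To rescue the existing data, filter at 10 to 20 Hz, average the sweeps at each concentration, and measure mean current or charge in a fixed window set from the control response. Analyse stimulus-free stretches identically. If those blanks scatter about as much as your middle concentrations, you've found the cause. Fit all cells together using the unnormalised responses, with a separate maximum for each cell.

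If you need urine or responders are too scarce, switch to the electrovomeronasogram, which sums the responses of many neurons. Place a saline-filled pipette of about 1 MΩ on the exposed luminal surface, record DC, and give one-second pulses of 1:100 urine every two minutes. Apply 1, 3, 10, 30 and 100 µM 2-APB cumulatively, about five minutes each, with three responses per step and a final washout. Keep DMSO constant and run vehicle alone in some preparations. If you must stay with urine in single cells, test one concentration per cell between control and washout, averaging about eight sweeps each. Loose-patch spike counts are another option, though the resulting potency also reflects effects on excitability.

If scatter remains well above the blanks, suspect delivery next. A drug-free puff washes 2-APB off the microvilli just as you measure, so put the same concentration in both bath and puffer, and make dilutions fresh daily. Then check for rundown or adaptation with repeated control puffs. 2-APB does activate some channels and disturb calcium handling, but I'd believe the potentiation only if it recurred at the same concentration in the larger signal and reversed on washout.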